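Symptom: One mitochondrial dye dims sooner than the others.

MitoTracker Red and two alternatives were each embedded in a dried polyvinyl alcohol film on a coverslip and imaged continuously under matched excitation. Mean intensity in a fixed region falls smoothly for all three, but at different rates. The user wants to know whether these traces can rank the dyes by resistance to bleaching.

Likely cause: The dyes bleach at different rates. Region averages can deceive in living cells, where dye may leave mitochondria yet continue shining in the endoplasmic reticulum. These dyes are immobilized in film, with no organelles to move between.

Action: Keep the fixed regions. Subtract a dye-free film's reading, divide each trace by its first corrected value, and rank by frames to a 20% drop, also giving the final fraction. Report the result as photobleaching in film, since performance in live cells may differ.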